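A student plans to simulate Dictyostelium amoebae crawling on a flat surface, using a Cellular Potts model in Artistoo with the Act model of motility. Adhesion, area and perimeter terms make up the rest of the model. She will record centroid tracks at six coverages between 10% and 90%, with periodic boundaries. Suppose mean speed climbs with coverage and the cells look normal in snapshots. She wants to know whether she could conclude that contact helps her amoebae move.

In Cellular Potts data, the direction of a speed-density trend can depend on whether each cell's pixels are required to stay connected. With Morpheus PersistentMotion in 2D, crowding raises speed when that requirement is absent and lowers it when it is present.

**Question 1. What should she run before drawing her conclusion?**

The reversal is not established for Artistoo or the Act model, so she should test the two ends of her range. She runs 10% and 90% coverage both with and without a connectivity constraint, keeping all other settings identical. She does this however normal the snapshots look, since appearance cannot tell her how speed responds to the constraint. After discarding equilibration and unwrapping tracks at the boundaries, she calculates speed as centroid displacement over 50 Monte Carlo steps, divided by 50. She then compares the change from sparse to crowded under each setting.

**Question 2. Would a reversal show that the fast cells had been breaking apart?**

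It would not show that by itself. Fragments slipping through neighbours are a likely explanation, since area and perimeter penalties do not guarantee whole cells. However, the constraint might also jam a crowd by rejecting moves. To see whether cells split or cross, she should view closely spaced frames with a separate colour for each cell and count the pieces per cell, treating parts joined across a periodic edge as one.

**Question 3. What should she do with each outcome?**

If the rise is much the same under both settings, she keeps it and investigates explanations such as neighbour alignment. If the constraint changes the trend, she repeats all six coverages with connectivity enforced and nothing else altered, confirming that a lone amoeba still crawls. She keeps a speed-up that remains in that full series, and reports one that disappears as dependent on the connectivity setting.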